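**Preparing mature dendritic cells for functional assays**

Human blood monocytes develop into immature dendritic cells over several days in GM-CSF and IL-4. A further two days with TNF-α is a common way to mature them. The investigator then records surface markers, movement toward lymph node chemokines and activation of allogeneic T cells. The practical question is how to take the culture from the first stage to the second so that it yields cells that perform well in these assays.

The two stages must be separated by thorough washing. Simply supplementing the old culture exposes maturing cells to IL-4, which reduces CCR7, chemotaxis and T cell stimulation. Migration may fall by nearly half. Dilution is unreliable because CCR7 is sensitive to as little as 1 ng/mL.

Centrifuge the entire population, nonadherent cells included, and wash it two or three times in ample cytokine-free RPMI. Return it to culture for 48 hours in RPMI with 10% serum, GM-CSF (1000 U/mL) and TNF-α (20 ng/mL). Add neither IL-4 nor IL-13.

Judge maturation by CCR7 and CD25 together with CD83, which can appear on incompletely matured cells. In chemotaxis assays, correct each preparation for its own spontaneous migration.

The practice rests on in vitro evidence from one laboratory. When adopting it, compare each donor's cells with and without IL-4, alongside an immature control. It applies to TNF-α used alone. With LPS or CD40L, IL-4 makes little difference to CCR7 and may increase IL-12p70, while the value of withdrawal in PGE₂ mixtures remains uncertain.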